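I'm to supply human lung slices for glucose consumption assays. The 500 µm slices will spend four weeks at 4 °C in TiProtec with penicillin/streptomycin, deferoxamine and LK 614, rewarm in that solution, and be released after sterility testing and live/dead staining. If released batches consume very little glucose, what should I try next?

Contamination is the usual suspect, but these batches will have tested sterile. My other release test bothers me more, because it asks less of the tissue than the experiment does. An early requirement can be met while a later one fails. B cells with a truncated receptor do this, firing the first signal in response to IL-13 yet responding poorly the next day.

My stain certifies membranes, whereas consuming glucose takes working metabolism. I could be passing feeble slices and then blaming the assay.

That doesn't identify the culprit, but the two iron chelators are known to lower metabolic activity in these slices about fivefold by four weeks, with no difference in staining. Perhaps they remove iron that the cells need.

So I'll omit both. I'll split each donor's punches between the old and new formulations, store them for the full 28 days, and rewarm for three hours at 37 °C in the same solution. Then I'll run two-hour Alamar Blue assays in triplicate against the donor's fresh baseline, and check whether glucose consumption improves too.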